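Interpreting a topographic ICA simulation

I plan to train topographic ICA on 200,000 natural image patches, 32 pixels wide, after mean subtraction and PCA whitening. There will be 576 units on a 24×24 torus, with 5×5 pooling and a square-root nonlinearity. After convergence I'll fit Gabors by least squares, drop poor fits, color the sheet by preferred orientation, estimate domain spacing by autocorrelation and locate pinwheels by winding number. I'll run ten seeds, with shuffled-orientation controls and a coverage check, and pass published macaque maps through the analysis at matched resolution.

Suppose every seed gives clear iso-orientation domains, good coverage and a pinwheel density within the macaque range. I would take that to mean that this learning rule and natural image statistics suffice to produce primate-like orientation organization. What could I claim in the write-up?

Let's start with what pinwheel analysis assumes about cortex. A macaque map is a smooth, densely sampled field with a repeating domain spacing. It also sits on an orderly map of visual space, so circling a pinwheel takes us through every orientation at nearly the same retinal location. Our sheet has to earn those properties.

Coarse sampling and dropped fits could create or hide singularities. Passing macaque maps through at matched resolution addresses much of that, provided the holes are few. The torus removes edges, although its small size restricts the spacings that fit. These issues mainly limit precision.

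The shuffled control is more troubling. Overlapping pools encourage neighbors to share orientation, and shuffling destroys all smoothness, so beating it shows little more than that pooling worked. Smoothed random orientation fields also have domains, balanced orientations and pinwheels. With a narrow band of spatial frequencies, they give roughly three pinwheels per squared spacing, much like macaques, without learning anything.

Then there is position. Each unit sees the whole patch, and nothing ties its receptive field to its place on the sheet. Pooling groups filters with correlated energies, which can produce local position order, but can also group collinear filters at different locations. We could therefore get convincing colors over a fractured map of visual space. Good coverage would show that the necessary filters exist without establishing that they are arranged as in cortex.

I am fairly confident that the sufficiency claim risks overstating these results. We could write that topographic ICA, given this imposed neighborhood and preprocessing, learns locally clustered oriented filters with a pinwheel density compatible with macaque values. Before saying primate-like, I would add two checks. We should compare against random fields with matched spatial spectra, to see whether that density is distinctive, and map the fitted Gabor centers, to see whether position progresses smoothly while orientation cycles.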